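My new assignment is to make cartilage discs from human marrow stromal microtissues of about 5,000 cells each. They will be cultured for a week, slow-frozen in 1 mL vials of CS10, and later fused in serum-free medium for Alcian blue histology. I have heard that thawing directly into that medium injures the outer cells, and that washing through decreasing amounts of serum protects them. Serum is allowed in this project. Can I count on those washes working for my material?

Yes. This cell type, size and age are well within the range where the washes work in vitro. CS10 gives me no exemption for being serum-free. Direct transfer would still kill the outermost cells, depress metabolism and leave lasting seams short of glycosaminoglycan, all behind a respectable overall viability.

At the bench I will thaw at 37 °C and have my solutions equally warm. A vial's contents go first into 10 mL of medium that is 90% fetal bovine serum and free of DMSO. I then give two five-minute soaks, at 50% and 10% serum, before rinsing into serum-free chondrogenic medium. I cannot say whether oncotic shock or lingering DMSO does the harm, but the benefit holds either way.

Viability should be close to 100%, with better matrix staining than a direct thaw gives. I must not promise a perfect match to fresh tissue, since early metabolic activity often stays lower and marrow stromal constructs can be slightly paler. I am adopting the washes, with fusion at 2% oxygen because 20% makes even unfrozen joints pale.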